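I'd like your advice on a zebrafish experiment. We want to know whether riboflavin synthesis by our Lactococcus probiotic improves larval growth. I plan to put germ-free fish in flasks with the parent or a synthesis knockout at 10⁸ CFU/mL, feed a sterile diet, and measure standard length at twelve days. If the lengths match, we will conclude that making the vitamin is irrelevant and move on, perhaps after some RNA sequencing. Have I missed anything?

I would add a small inoculum before paying for any sequencing. In mosquito larvae, specifically Aedes aegypti, E. coli mutants unable to degrade fatty acids support development fully at about 10⁸ CFU/mL but produce fewer adults at about 10³. That happens even when they multiply and colonise like the parent. My own view is that so many added cells bring enough metabolites to cover for the missing pathway. Fish and riboflavin are some distance from that case, but I would not trust matching lengths from your high dose alone.

Set up five groups: parent and knockout at 10⁸ CFU/mL, both again at 10³, and fish with no bacteria. Use several independent flasks per group, with the same stocking density, diet and ration. Plate each inoculum to establish the true dose.

You may have to adjust the lower level. If the parent does not improve growth over the germ-free fish at 10³, raise it stepwise and take the lowest dose that gives a repeatable benefit.

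Measure length as planned. Within each dose, calculate the parent's mean minus the knockout's, with a confidence interval that treats the flask as the replicate. Decide beforehand how much lost length would matter.

Plate the water and homogenised larvae as well, on medium that supports both strains. This is especially useful for a vitamin mutant, which might simply grow poorly from a few cells. If its counts are down, sort out growth or colonisation before claiming that its vitamin benefits the fish. If counts are normal and the fish are shorter, restore the gene and look for rescue. Should that deficit appear only at the low dose, keep that dose for future mutants.

Run all five groups, and move on from riboflavin only if the low-dose interval also rules out your chosen loss, reporting the diet and both doses.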